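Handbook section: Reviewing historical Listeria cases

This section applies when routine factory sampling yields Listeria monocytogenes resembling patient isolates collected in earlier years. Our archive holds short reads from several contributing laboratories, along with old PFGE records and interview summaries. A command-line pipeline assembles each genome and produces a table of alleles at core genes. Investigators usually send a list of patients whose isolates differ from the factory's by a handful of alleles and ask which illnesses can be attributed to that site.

1. Gather many food and environmental genomes from the factory, so that shared variants can be told from individual ones. Add unrelated PFGE matches as controls and an outgroup of the same sequence type with a different pattern.

2. Use the assembly-based calls, combined with assembly-free calls if available, and ignore missing loci pairwise. Assembly-free core calls alone can misplace isolates, possibly because informative loci go uncalled.

3. Build a neighbor-joining tree and root it on the outgroup. This choice is central. One lineage can occupy unconnected factories, so an outsider may be nearer to members than they are to one another. Cutoffs can admit it, as can UPGMA, which assumes equal rates. Neighbor joining allows rates to differ. Single linkage also relies on raw distance, and minimum spanning trees can be ambiguous, so do not substitute either.

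4. Provisionally accept patients inside the clade containing the factory isolates and epidemiologically linked cases. Report distances beside the tree, since they cannot define the boundary alone.

5. Confirm every attribution with whole-genome MLST, SNPs or both, because the core may hold very few distinguishing loci. For SNPs, map to a close, preferably closed reference, remove variants occurring three or more to 1,000 bases, and build a bootstrapped maximum likelihood tree. Recount without the outgroup, which can affect the sites retained. Read this tree by clade too, as SNP distances can also overlap.

6. Verify that the controls fall outside, and list the variants separating each excluded isolate from all members. Inspect reads wherever methods conflict, because they count indels, intergenic changes and tandem repeats differently. Decide attribution together with exposure and traceback records.

This procedure rests on narrow experience with BioNumerics, and neighbor joining may not always succeed. The controls are how you check it in our pipeline.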